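A cell biologist would naturally assume that if lipid fails to pass between cells separated by a porous insert, transfer needs contact. Yet unfiltered donor medium can deliver it, possibly because the insert stops large carriers.

Similarly, a DNA-removal column can leave bacterial DNA in sputum RNA, probably because tough bacteria stay sealed until broken with beads. Both procedures assume free passage across something that may obstruct it.

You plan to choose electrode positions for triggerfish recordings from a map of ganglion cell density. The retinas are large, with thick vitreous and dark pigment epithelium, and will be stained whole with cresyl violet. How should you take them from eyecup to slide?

Your reagent must cross an overlying layer, and whatever such a layer shelters tends to go unrecorded. Vitreous corresponds to the insert or bacterial wall, and dye to the material held back. Missed cells could steer your electrodes away from the densest retina. Beads would destroy the map, so this barrier must be lifted off.

Vitreous can cling hardest along the central horizontal meridian, weakening staining and probably making a continuous streak look patchy, with a peak two to three times too low despite normal peripheral counts. Remove it thoroughly without scraping the cells, and recheck the meridian. Bleach the fixed retina's pigment overnight in 3% hydrogen peroxide in phosphate-buffered saline, then rinse, mount ganglion side up, dry overnight in formalin vapour, and stain. Compare meridian with periphery before choosing positions, and prepare another retina if faint areas overlap the likely streak.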